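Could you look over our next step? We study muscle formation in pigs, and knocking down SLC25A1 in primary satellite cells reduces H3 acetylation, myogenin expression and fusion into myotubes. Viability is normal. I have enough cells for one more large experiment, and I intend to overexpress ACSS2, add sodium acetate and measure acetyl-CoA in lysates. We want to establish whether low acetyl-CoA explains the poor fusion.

Spend most of those cells on restoring citrate. A higher lysate reading cannot show that acetate replaces citrate in a fate decision. In airway basal cells with this block, the bypass can make differentiation worse, whereas imported citrate partly restores it. Acetate does restore histone acetylation in some other cells, so its effect in pig muscle needs testing.

1. Compare knockdown-resistant wild-type SLC25A1 with a transport-dead version at similar protein levels.
2. Check for SLC13A5 and express it if it is scarce. Culture with and without citrate, and confirm that citrate rises inside the cells.
3. Find out how much acetate your complete medium contains, since it may already be saturating. Then test neither addition, ACSS2 alone, acetate alone and both, in control and knockdown cells. Allow for fusion to move either way.
4. Measure early H3K27 acetylation and accessibility at the myogenin promoter, then the fusion index.

If citrate helps and ACLY knockdown reproduces your defect, you have support for dependence on the citrate route even if acetate fails.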